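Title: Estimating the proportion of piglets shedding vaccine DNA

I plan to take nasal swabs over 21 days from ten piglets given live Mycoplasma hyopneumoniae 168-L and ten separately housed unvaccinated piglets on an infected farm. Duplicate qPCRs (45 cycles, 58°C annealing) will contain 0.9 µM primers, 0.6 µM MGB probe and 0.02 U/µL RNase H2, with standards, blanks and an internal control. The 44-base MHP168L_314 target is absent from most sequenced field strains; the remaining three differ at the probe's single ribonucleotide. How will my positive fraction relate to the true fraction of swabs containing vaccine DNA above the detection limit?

My first question on an infected farm is whether field strains or other nasal organisms could light up this probe. Most sequenced field strains lack the target, so they offer nothing to amplify. The other three may amplify, but their mismatch sits at the ribonucleotide, where it hinders RNase H2 cleavage, and it also destabilises a short MGB probe, limiting any cleavage by the polymerase. An unrelated organism would need to match both primers and the probe across nearly all 44 bases, which is unlikely. A local cross-reacting strain common enough to shift the fraction appreciably should also show up in the unvaccinated piglets.

Next I wonder whether anything runs out. Assuming a 20 µL reaction, I have 18 pmol of each primer and 12 pmol of probe, roughly 10¹³ molecules apiece, against roughly 10¹¹ cleaved probes needed for a signal. Ten starting copies reach that level in about 33 to 37 cycles, so 45 leaves room. The 0.4 U of RNase H2 should be ample, taking it to be the thermostable enzyme normally used in PCR.

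A mismatched field strain could still consume the shared primers and hide vaccine DNA, which an internal control with its own primers might miss. From those numbers, though, it would need roughly a hundredfold excess or more in the same swab. It would also have to belong to the minority of strains carrying the target, and nothing here suggests that this farm has one. I consider that a possible exception rather than the expected outcome.

I therefore expect your positive fraction to closely match the true fraction of swabs containing vaccine DNA above the detection limit, among runs with valid controls. Unvaccinated piglets should stay negative even when they carry field strains, and occasional disagreement between duplicates should cluster near the detection limit.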